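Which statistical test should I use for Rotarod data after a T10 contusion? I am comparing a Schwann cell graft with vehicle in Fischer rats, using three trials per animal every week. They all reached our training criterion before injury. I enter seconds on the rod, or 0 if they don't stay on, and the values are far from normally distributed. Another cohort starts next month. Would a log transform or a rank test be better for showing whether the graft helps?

**Best answer**

Before choosing a test, find out what your zeros represent. Injured rats sometimes make no effort to hold the rod, however well they trained, and your rule gives them the same score as rats that struggle and fail. No transform or ranking can separate the two.

The cost can be large. As an arithmetic example, if latencies are really 100 ± 30 s and 40% of rats refuse regardless of ability, you will see about 60 ± 54 s, and the graft effect will shrink by 40%. Please don't just remove the zeros, because you would also remove your most impaired animals.

For the next cohort, commit to the following in writing.

1. Count a trial as attempted when the rat grips with its forepaws and makes an effort to remain on the rod. This works for T10, but not for cervical lesions.
2. Have someone unaware of treatment film each placement and mark grip and effort ahead of the time.
3. Give an attempted trial its latency. If the rat tries but cannot bear its weight, enter 0 s and label it inability.
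4. If it jumps, never grips or simply lets go, allow a rest and two more placements. Check for pain and illness, and see that it can hold a cage lid. If it never tries, label it refusal and enter no time.
5. Keep columns for grip, hindlimb stepping, label, retries, latency, weight and that week's open-field score.
6. Average each session's attempts, inability zeros included. Sessions with no attempts are missing data.
7. Publish weekly refusal counts for each group. Refusal could track impairment, so also run the analysis with refusals set to zero and say whether the two agree.

Get a second blinded rater to verify the labels, since the grip criterion has not been validated. Look again at zeros from rats with weight-supported stepping, and check late drops against body weight. Enroll enough animals to cover refusals, and keep open-field scoring primary unless a pilot shows good participation.

Your existing zeros can be recoded only if you have video or notes on effort. Otherwise, report them as ambiguous. Better coding does not guarantee that a graft effect will appear.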